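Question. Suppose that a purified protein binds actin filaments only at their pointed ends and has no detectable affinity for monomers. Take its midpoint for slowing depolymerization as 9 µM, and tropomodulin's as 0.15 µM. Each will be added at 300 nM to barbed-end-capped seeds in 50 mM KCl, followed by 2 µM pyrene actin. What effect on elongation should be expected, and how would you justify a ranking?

Model answer. Sequestration is the familiar concern in a growth assay, but this protein does not bind monomers.

The difficulty is that the numbers supplied describe disassembly, whereas the prediction concerns assembly. Hindering departure and hindering arrival are separate abilities, and a dose measured for one need not carry over to the other, even when it does for a familiar reference.

Treating 9 µM as a dissociation constant gives about 3% occupancy at 300 nM, and so predicts almost no effect. Tropomodulin, whose two midpoints are similar, should reach about two thirds of its maximal inhibition. However, some cappers inhibit growth at roughly 100 to 250 times lower concentrations than they need against shrinkage. Such a protein would be near its maximal effect at 300 nM. The mechanism is unknown and the evidence is from one family in vitro, so it supplies no conversion factor.

The outcome therefore cannot be predicted from these figures: a protein sixtyfold weaker in depolymerization may do little, or may match or surpass tropomodulin. Ranking requires a separate elongation titration of both proteins, from low nanomolar to micromolar. Normalize initial slopes to the control lacking either protein and fit r = 1 − A·c/(K + c), where r is relative rate, c concentration, A maximal inhibition and K the midpoint. Compare the K values, and report the depolymerization ranking beside them.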